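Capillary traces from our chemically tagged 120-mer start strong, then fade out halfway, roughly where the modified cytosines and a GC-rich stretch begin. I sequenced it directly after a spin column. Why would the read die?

Most likely the polymerase is stalling at the tagged cytosines, with the GC-rich stretch a close second. Several partial blocks in a row can drain the signal, and the two effects add up.

Sequence the untagged 120-mer alongside, using the same primer, amount and cleanup. If it reads through, the tags are responsible. If both die at the same place, suspect structure, and add 5% DMSO or 1 M betaine or request your facility's dGTP chemistry for difficult templates.

Check how much you submitted too, because overloading also gives a strong start followed by a fade. A 120-mer needs only about 1 to 3 ng per reaction, so include a tenfold dilution, especially if the early peaks are off scale. Column carryover is less likely, as it usually weakens the whole read.

If the tags are the problem and you're looking for a base conversion, amplify first with a tolerant polymerase such as Taq, clean up the product, and sequence that from both ends. The copies carry the base change without the adduct. Tailed primers help by moving your sites beyond the poorly resolved first 30 or so bases. PCR can favour untagged molecules, though, so peak heights may underestimate labelling.

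If you must read the tagged strand itself, use labelled primer extension on a denaturing gel, where the stops help map the tags.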